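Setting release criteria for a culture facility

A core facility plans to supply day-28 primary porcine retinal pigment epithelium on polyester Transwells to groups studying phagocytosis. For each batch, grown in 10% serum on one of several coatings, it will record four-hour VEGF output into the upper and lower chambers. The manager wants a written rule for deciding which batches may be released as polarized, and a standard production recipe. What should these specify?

The rule should not require basal VEGF bias. In these cultures, laminin yields a basal:apical ratio near one and poly-D-lysine a ratio below one, while the polarity marker bestrophin-1 (BEST1) is basolateral on both. A VEGF cutoff would therefore scrap batches with polarized membranes and could push production toward uncoated inserts.

Instead, take representative inserts, prepare 10 µm cryosections and image BEST1 staining at 63×. Require (basolateral intensity/area) ÷ (apical intensity/area) to be greater than one, and assess transepithelial resistance and morphology as well. List VEGF amounts on the batch sheet, since the altered secretion may be real.

For production, start with 100 µL/cm² of 20 µg/mL laminin and reduce serum from 10% to 5% after the third day. Final resistance is roughly three times that of laminin cultures kept in 10%, though about 20% of cultures fall short of confluence. Verify BEST1 under this regimen, for which its position is still an open question. Release batches that pass on staining, resistance and morphology.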